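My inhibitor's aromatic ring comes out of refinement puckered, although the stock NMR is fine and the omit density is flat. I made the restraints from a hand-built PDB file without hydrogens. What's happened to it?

Almost certainly the restraint generator took your aromatic ring for a saturated one. A PDB file without hydrogens leaves it to guess bond orders from the coordinates, and slightly imperfect hand-built geometry can read as sp3 carbon. Refinement then enforces the pucker. With clean NMR and flat omit density, there's no reason to suspect the compound.

To confirm, open the restraint CIF. An aromatic six-membered ring should have carbon-carbon bonds near 1.39 Å, angles near 120° and a plane restraint covering the ring and its attached atoms. Bonds near 1.52 Å, angles around 110° or chiral centres in the ring give the error away.

The fix takes a few minutes:

- Regenerate the dictionary from SMILES or an SDF with explicit bond orders, using AceDRG, Grade2 or eLBOW. Specify the protonation state, tautomer and stereochemistry you expect.
- Fit the newly generated coordinates into the omit density and delete the old ligand, since the atom names may differ.
- Load the same new CIF into both Coot and your refinement program, and remove the old one from the job inputs.
- Refine again, then check the difference map and validate the geometry, with Mogul if you have it.

If the original CIF looks right, or the pucker survives, check the log to see which dictionary was actually read. Your residue code may match an unrelated entry in the monomer library, in which case use an unused code. Next, check that the plane restraint includes every ring atom, with a sigma of about 0.02 Å. If the protein geometry is also poor, reduce the X-ray weight.

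Avoid simply adding a plane to the old file, because it would fight the incorrect bond and angle targets. Also recheck any amides or other conjugated groups in the inhibitor, and any other ligands you prepared this way, as the same mistake can be much less visible there.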